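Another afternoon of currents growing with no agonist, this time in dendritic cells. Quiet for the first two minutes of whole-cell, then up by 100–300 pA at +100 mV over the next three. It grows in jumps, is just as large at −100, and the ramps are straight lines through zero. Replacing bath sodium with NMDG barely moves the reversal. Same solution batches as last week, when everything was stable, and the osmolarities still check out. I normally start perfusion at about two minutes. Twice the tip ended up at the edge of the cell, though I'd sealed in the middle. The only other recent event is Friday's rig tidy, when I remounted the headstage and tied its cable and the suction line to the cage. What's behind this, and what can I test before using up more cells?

Your seal is probably being pulled open by pipette movement, most likely from the cable or suction line you tied down on Friday. A linear current that grows in jumps, reverses at zero and ignores NMDG is typical of leak, and the displaced tip points to a mechanical cause. Perfusion starting at two minutes is the other suspect.

You can test both without cells:

1. Park an open pipette just above a mark on a coverslip and watch at high magnification for ten minutes with perfusion off. It should stay within about a micrometre.
2. Apply and release suction, handling the line as usual. If the tip moves in either test, cut the ties and leave slack loops.
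3. If movement persists, tighten the headstage mount and holder cap, and replace the gasket if worn.
4. Start perfusion. If the coverslip shifts, secure it. If the tip shakes or the bath level pulses, reduce flow to 1 to 2 mL/min and steady the outflow.

Once everything stays put, try one cell with perfusion running before you seal. If the current still grows with a stationary tip, the cell may be crawling or lifting, so try poly-L-lysine coating. Exclude the affected recordings, as leak subtraction won't reliably rescue them.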